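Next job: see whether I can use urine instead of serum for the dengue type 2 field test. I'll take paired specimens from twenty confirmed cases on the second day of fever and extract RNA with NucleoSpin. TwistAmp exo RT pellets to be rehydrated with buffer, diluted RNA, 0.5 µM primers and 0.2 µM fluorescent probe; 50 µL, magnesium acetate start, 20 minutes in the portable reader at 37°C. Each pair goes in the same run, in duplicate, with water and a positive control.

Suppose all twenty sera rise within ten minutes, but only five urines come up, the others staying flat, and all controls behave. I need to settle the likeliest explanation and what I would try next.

Could 37°C be too cool? It slows the reaction somewhat, but every serum rose in half the allotted time in the same runs. Extra warmth might rescue a borderline urine, but hardly fifteen. Extraction and dilution should also leave little urinary inhibitor. Timing fits much better: viraemia is high on day two, whereas urinary RNA is usually scarce then and becomes more detectable around the end of the first week.

The likeliest explanation is too little viral RNA in early urine. I'll keep serum for early fever and repeat the pairs around days six to ten, extracting more urine and using the eluate undiluted.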